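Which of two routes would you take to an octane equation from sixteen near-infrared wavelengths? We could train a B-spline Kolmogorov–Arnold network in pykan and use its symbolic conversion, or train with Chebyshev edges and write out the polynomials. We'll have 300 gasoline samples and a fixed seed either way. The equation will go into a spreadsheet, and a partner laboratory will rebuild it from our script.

Look at what happens after training. One route merely writes the model down, while the other searches for a second model to imitate it. A search among nearly equal candidates can be tipped by the smallest numerical disturbance, so it may fail to repeat even when training does.

In pykan, that search assigns a function and constants to each spline. Identical seeded runs can give nearly the same equation or a useless one, probably because floating-point differences get magnified. The imitation also tends to be poorer with individual wavelengths, like yours, than with latent scores. Your partner could reproduce your network's score and still find your calibration apparently worthless.

I'd take Chebyshev, because a fixed seed won't secure the conversion and this route has none. Expect comparable accuracy and perhaps more terms, which a spreadsheet can handle. Set the seed before initialising the weights, scale each input to [−1, 1] using its training range, and clip and flag anything beyond. On validation samples, the printed equation's R² against the network's predictions should exceed 0.999. Settle on the equation before opening the test set, and send its coefficients with the script.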